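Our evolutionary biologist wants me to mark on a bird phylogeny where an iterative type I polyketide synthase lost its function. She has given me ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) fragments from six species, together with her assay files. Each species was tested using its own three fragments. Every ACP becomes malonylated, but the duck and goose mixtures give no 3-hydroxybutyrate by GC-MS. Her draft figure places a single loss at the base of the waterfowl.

That branch label depends on two blanks meaning two dead enzymes, and I cannot assume that. An excised ACP can be loaded normally while giving nothing with its own active KS. Related species might simply share a carrier that tolerates excision badly. Trying more linkers or temperatures could leave me with the same blanks, so my first run will include *E. coli* holo-ACP, which naturally works untethered.

First, I will check phosphopantetheinylation by mass spectrometry and match the holo concentrations. I will also verify acetyl priming of each KS and malonylation of each carrier, with a no-AT control. If necessary, I can make acetyl-ACP and malonyl-ACP from apo-protein using Sfp and the corresponding CoA esters.

Next, each species gets parallel native-carrier and bacterial-carrier reactions. Each 50 µL will hold 100 µM ACP, 5 µM each of KS-AT and KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH, in 50 mM phosphate at pH 7.5 with 1 mM DTT and 10% glycerol. I need no-KS and cerulenin controls, plus cysteine-to-alanine KS mutants to exclude host enzymes.

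After three hours at room temperature, I will heat with 0.35 M KOH at 65 °C for 20 minutes, acidify, extract into ethyl acetate, dry, silylate and run GC-MS beside authentic 3-hydroxybutyrate.

If the waterfowl enzymes work with the bacterial carrier, their KS domains are competent and her evidence for loss disappears, though I still will not know their native rates or products. If neither carrier works, I will mark those species unresolved, test their KRs on each acetoacetyl-ACP, and try tethered constructs and intact synthases, because the KS fragments could be faulty. This rescue is known from only one bird enzyme, so its failure cannot justify putting a loss on the tree.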